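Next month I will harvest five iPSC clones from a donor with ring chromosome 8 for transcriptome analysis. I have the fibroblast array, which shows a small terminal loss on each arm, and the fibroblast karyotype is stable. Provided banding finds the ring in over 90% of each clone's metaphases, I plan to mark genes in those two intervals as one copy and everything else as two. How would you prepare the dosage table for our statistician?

Run a copy-number array on every clone, using DNA from the same harvest as its RNA, and build the table from those results. In iPSCs, new losses and gains can develop along a ring chromosome despite stable fibroblasts and a ring in nearly all spreads. They can be large with ring 8, and banding can greatly understate them.

1. Divide each cell suspension at harvest, with one portion for RNA and one for DNA. This matters most, because DNA from another passage or a sibling clone may have a different profile.

2. Submit all five DNAs for array analysis. An 8 × 60K CGH design measures dosage. A 4 × 180K CGH + SNP design also lets you detect isodisomy, in which a second copy of the normal chromosome replaces the ring and the culture looks normal.

3. Score at least 25–50 banded metaphases per clone. These tell you whether dividing cells carry the ring, while the array averages the culture.

4. Align each profile with the donor's along the whole of chromosome 8. Then inspect the other chromosomes, since trisomy 12 or 17 can arise.

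5. With a calibrated signal and a two-copy reference, convert each segment's log2 ratio L to mean copy number as C = 2 × 2^L. For example, −0.32 corresponds to about 1.6 copies. Keep such fractions, bearing in mind that they don't show which cells changed.

6. If losses look patchy or intermediate, use SNP data and interphase FISH to separate segmental change from ring loss and isodisomy. Loss of the whole ring in poorly dividing cells might mimic scattered deletions on a noisy array.

Give your statistician one column per clone. Use the donor's breakpoints wherever the harvest matches them, and first try relabelling changed clones from their own arrays. If one no longer suits the study, replace it with a clone or earlier vial that you have verified.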